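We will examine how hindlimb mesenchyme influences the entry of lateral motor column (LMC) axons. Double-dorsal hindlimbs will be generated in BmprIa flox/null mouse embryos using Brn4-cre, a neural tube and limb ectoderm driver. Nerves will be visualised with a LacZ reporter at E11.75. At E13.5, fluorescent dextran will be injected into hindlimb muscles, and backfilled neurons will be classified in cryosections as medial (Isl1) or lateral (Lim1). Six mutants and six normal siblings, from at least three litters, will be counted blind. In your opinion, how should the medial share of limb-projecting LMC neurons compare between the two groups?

The comparison depends on whether medial LMC axons will enter a limb that offers only dorsal mesenchyme. Normally, lateral axons carrying EphA4 avoid ventral ephrin-A and grow dorsally, while medial axons carrying EphB receptors avoid dorsal ephrin-B and grow ventrally. A double-dorsal limb should therefore admit lateral axons throughout while repelling medial axons from both halves. Medial axons are not obliged to enter, because they can stall at the plexus or turn into the adjacent ventral flank.

Brn4-cre also acts in the neural tube, so a shortage of medial neurons could mimic exclusion. However, LMC divisional identity depends mainly on retinoid signalling and LIM homeodomain factors, and the same cryosections will show whether unlabelled Isl1 neurons remain. Injections should cover comparable dorsal and ventral muscle positions in both groups, with each embryo treated as one replicate.

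I expect the medial share to be much lower in mutants, falling from very roughly half in normal siblings to a small minority, with lateral neurons supplying most of the limb's innervation.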